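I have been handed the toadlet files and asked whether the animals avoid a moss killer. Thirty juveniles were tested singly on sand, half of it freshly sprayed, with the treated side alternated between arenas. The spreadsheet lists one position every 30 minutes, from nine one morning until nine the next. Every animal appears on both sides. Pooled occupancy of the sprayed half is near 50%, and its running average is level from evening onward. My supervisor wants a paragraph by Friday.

The obvious move is to calculate one percentage per toad and test against 50%. Is there any reason to distrust a null here?

There would be if the recordings had stopped after an hour or so. Toads may not have moved or chosen a resting place by then, and even a tight interval around 50% would say nothing about later avoidance. But these rows run from nine to nine, covering a whole day and night. Every animal visited both halves, and the estimate has stopped drifting. Half-hourly scoring does not worry me either, since spacing out observations barely shifts mean occupancy, although it can cost a borderline effect its significance.

So I will go ahead as usual. I will drop positions in the boundary strip, calculate 100 × treated positions / (treated positions + clean positions) for each animal, and run a Wilcoxon signed-rank test against 50%. If it is null, I will write that no avoidance was detected over 24 hours on freshly sprayed sand, and give the confidence interval for that period. I see no need for new recordings.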